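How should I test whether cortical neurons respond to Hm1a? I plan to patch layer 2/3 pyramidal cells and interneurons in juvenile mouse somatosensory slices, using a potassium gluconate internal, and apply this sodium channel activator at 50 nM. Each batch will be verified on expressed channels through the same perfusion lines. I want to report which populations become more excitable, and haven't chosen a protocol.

Most people would worry about losing peptide on the tubing, but your batch check covers that. The open issue is that "more excitable" depends on where you push a system and how hard. A probe can overlook changes along a route it doesn't travel, and a small shift is easiest to see when the outcome could go either way.

The customary probe, a one-second somatic step, probably skips the boost that dendrites give to synaptic input. By contrast, a synaptic potential that barely reaches threshold needs only a few millivolts to turn failures into spikes. In juvenile mouse CA1, step firing rates can stay flat under Hm1a while single-shock spike probability rises, in wild-type pyramidal cells as well as oriens interneurons, with inhibition intact. Cortex may differ, but there is reason to suspect that steps would put responsive populations on your negative list.

Make synaptic spike probability your main measure. Hold cells near −60 mV without blockers, and stimulate an input pathway such as layer 4. Find the intensity at which ten shocks at 1 Hz evoke four to six spikes, then apply the drug and repeat without touching the stimulator. Do this in both populations, with time-matched vehicle controls. Collect steps in the same cells too, since a probability increase beside an unchanged rate would establish that they miss the effect in cortex.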